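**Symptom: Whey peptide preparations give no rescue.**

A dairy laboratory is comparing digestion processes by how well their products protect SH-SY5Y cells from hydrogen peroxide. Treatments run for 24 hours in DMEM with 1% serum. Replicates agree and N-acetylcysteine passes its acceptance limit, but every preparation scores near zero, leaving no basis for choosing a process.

**Possible cause:** The treatment medium may be obscuring activity. N-acetylcysteine passes in DMEM and Neurobasal alike, so it will not flag this problem.

**Action:** Change cultures to serum-free Neurobasal-A plus 0.4% antioxidant-free B27 on the preceding day. Adjust peroxide to give the same injury as in parallel DMEM wells, then add peptides and peroxide together. Try this before introducing pretreatment or rejecting a process.

**Check:** The effect is little documented and unproven for peptides. Include 5 µM carnosic acid, and if it fails in Neurobasal, inspect its stock and the injury level.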